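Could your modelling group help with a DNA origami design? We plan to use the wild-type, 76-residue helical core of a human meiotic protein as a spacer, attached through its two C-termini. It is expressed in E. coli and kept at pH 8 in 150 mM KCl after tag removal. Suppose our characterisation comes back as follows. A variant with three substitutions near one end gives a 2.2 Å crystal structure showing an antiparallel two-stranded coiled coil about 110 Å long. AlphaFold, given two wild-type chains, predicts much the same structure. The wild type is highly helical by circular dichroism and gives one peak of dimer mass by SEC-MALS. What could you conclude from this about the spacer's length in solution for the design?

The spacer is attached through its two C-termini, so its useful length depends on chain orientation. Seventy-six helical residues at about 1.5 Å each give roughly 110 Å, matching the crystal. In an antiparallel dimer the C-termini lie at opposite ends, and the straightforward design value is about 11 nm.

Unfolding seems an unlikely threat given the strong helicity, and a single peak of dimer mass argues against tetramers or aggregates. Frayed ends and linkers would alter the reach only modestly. But has anything measured the length of the wild type in solution? Mass counts chains, and circular dichroism estimates how much of them is helical. If each chain turned back near its middle, two hairpins could pack into a four-helix bundle only 55–65 Å long. It would weigh the same and lose just a few helical residues to the turns, while its C-termini would sit much closer together.

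The 110 Å figure comes from an altered sequence in a lattice. Alternative helix packings can bury similar surfaces and lie close in energy, so three substitutions or crystal contacts could select the extended form. AlphaFold did receive the wild type, but it learned largely from crystals and does not calculate solution populations. It could favour the same rod without that rod dominating in your buffer.

None of this shows that the chains do fold back. It is a risk that these data cannot exclude, and only a measurement of shape or distance can settle it.

I would conclude, with confidence, that you have a helical dimer whose solution length is not established. Before ordering staples, run SEC-SAXS on the wild type in the working buffer, and use its maximum dimension and cross-sectional radius to choose the model you design around.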